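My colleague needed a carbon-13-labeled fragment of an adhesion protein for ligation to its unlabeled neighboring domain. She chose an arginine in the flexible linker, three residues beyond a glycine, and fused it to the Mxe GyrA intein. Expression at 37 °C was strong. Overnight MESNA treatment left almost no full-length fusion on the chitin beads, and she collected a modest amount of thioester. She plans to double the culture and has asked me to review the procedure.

Picking Arg, Lys or Gln from cleavage tables is standard practice, but it ignores how readily those junctions can hydrolyze in the bacteria. Up to about half of her fusion may have split before harvest. The beads would not distinguish this from successful thiolysis, since both leave bound intein.

Before buying more isotope, she should run saved cells on a thiol-free gel. Dividing the intein and fusion intensities by their respective masses, then taking intein as a share of the total, gives the fraction lost.

I recommend moving the junction back to the native glycine and keeping arginine in reserve. The tables discourage Gly, yet it usually loses no more than about a tenth in cells and releases ample fragment. She should express it unlabeled for six hours at 25 °C, bind without thiols, and allow at least 12 hours at room temperature in 200 mM MESNA with strong HEPES buffering at pH 7.4. Reports on Gly are mixed, so she should inspect the beads, confirm the 124 Da increase and test ligation near 1 mM before committing.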